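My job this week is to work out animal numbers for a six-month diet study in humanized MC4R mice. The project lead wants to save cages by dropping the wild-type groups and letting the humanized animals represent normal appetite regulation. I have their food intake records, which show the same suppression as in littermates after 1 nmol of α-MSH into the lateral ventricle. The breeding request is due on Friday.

I cannot drop those groups yet. A nanomole of α-MSH can produce full suppression through a less sensitive receptor. I need both genotypes tested with vehicle, a dose near the lowest that works in littermates, and five times that dose. I will start at 40 and 200 pmol, confirming these lightly supported amounts in a wild-type pilot and going lower if both saturate. A genotype-by-dose interaction with a shortfall only at the low dose would mean these mice cannot represent normal appetite. Until we know, the wild-type cages stay in Friday's request.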